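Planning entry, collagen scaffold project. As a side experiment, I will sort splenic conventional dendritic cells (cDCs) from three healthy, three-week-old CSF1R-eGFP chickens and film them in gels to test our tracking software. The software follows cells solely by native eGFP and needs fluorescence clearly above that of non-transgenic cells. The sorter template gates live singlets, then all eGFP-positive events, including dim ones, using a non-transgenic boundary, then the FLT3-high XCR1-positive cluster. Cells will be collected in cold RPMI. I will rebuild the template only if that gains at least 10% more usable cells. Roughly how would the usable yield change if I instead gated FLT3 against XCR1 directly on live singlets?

A reporter gate placed ahead of the lineage markers works well when every cell you want expresses the reporter. CSF1R reporters are built around monocytes and macrophages, whereas cDCs depend mainly on FLT3, so it is reasonable to wonder whether some fall outside your first fluorescence gate. That would matter for a census of splenic cDCs. Your requirement is narrower, because a cell is usable only if the software can see its eGFP.

Gating FLT3 against XCR1 directly would recover the cells you already collect, plus any cDCs below the non-transgenic boundary. Those additions are indistinguishable from non-transgenic cells on the sorter, so however numerous they are, they should fail your tracking requirement. A gate restricted to bright events could lose trackable cells, but yours already includes dim ones.

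Could the microscope see cells that the sorter calls negative? A few borderline events might cross over, but a cytometer is generally at least as good at separating weak eGFP from autofluorescence as live imaging through collagen. Negative cells might also turn the reporter on in the gel, although nothing in your plan gives a reason to count on that.

Nor should removing the gate improve physical recovery. The same suspension passes through the same nozzle into the same cold RPMI, and the final marker gate is unchanged. Differences among the three birds may alter cDC numbers or brightness, but within each bird both strategies capture essentially the same visible cells.

Keep the existing template. I expect direct FLT3 against XCR1 gating to change usable yield by about 0%, and I am very confident that any gain would fall short of your 10% threshold, because the extra cells would be too dim to track.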